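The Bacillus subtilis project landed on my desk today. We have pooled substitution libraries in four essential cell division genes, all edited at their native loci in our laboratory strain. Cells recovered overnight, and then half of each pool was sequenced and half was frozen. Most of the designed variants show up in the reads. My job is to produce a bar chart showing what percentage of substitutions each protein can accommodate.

What does a read prove at this stage? It shows that the edit was made, but a cell with a lethal edit may still be in the tube. Such cells clear at different rates for different genes, so my four bars could be inflated by four different amounts.

I therefore need more growth. I'll expand the stocks, take a baseline, and passage triplicates at OD600 no higher than 0.5, carrying about 1,000 edited cells per variant. Summing log2(final OD/starting OD) gives me generations, and I'll sequence at 5, 10 and 15 with similar depth per variant.

The deciding plot is the share of edits under roughly ten reads against generations. Once all four curves are level, I'll use that single time point and chart detected substitutions over designed substitutions, with the overnight figures alongside.

Fifteen is only a starting guess for Bacillus, so one rising curve means more passages. I'll also flag survivors that keep declining, since they could be either viable but slow or on their way out.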